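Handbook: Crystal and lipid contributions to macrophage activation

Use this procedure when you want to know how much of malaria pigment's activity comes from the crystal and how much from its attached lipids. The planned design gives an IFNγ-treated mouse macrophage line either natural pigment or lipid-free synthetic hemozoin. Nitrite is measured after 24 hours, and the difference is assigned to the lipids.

The nitrite in the synthetic wells reflects how those crystals were made. Rapid or unstirred acid addition yields aggregated nanocrystals, which stimulate at least one mouse macrophage line more per microgram than parasite-sized synthetic crystals. Your calculated lipid share could therefore change with the batch.

1. Add acid dropwise with stirring during synthesis, because uncontrolled precipitation changes the product.
2. Confirm uniform 0.8–1.0 µm crystals by scanning electron microscopy, and check crystallinity by powder diffraction. The characteristic infrared bands cannot separate these preparations.
3. Match synthetic and natural pigment by heme content, since attached material adds weight.
4. Test them together, with and without 100 U/ml IFNγ. You cannot assume the synthetic material will be stronger, as acid-precipitated hemozoin of unknown size can give less nitric oxide than natural pigment.
5. Include delipidated natural pigment, because a gap between synthetic and natural material does not itself identify lipids as the cause.

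Let synthetic crystals represent the bare core only if they match the delipidated pigment. Otherwise, report the gap and base the estimate on natural pigment before and after lipid extraction.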